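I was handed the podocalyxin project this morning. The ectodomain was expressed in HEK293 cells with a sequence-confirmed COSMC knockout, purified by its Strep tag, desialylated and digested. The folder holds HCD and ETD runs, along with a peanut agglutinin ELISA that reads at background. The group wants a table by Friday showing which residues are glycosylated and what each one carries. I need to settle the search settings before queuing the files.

Searching Tn alone is tempting, but only the chaperone is gone. C1GALT1 remains, so a little core 1 could survive, invisible to that ELISA yet detectable by MS. I'll make both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine, letting them share peptides and fill every site. Findings differ between labs, so I'll test candidates for a 162.0528 Da shift from all-Tn and an ion at m/z 366.140, then localize by ETD. Should we need material without core 1, I'll request a C1GALT1 knockout and verify its product.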